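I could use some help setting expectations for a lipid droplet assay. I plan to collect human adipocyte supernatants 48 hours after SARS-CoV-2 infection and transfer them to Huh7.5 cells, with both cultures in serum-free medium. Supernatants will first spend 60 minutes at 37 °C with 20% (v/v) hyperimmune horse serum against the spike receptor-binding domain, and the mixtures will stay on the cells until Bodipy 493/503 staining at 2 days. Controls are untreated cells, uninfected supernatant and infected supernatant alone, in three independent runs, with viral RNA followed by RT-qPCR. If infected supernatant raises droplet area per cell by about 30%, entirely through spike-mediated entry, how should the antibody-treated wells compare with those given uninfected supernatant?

My first thought is that blocking spike should remove a spike-dependent increase, but that assumes the reagent adds only antibody. Serum neutralisation was developed for infectivity readouts, where the other serum components usually matter little. Here I would be putting whole horse serum on serum-starved hepatoma cells and measuring stored fat.

That serum brings lipoproteins, albumin-bound fatty acids and hormones, and it stays for two days at up to 20%. Huh7.5 cells readily take up such lipids and store them in droplets. To hide complete neutralisation, the serum need only raise droplet area by 30% over a serum-free baseline, and I think it could easily do that or more. None of the three controls contains horse serum, so none would reveal this.

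Could the serum instead suppress droplets or viral replication nonspecifically, mimicking neutralisation? Some antiviral activity is possible, but a net fall in droplets would have to overcome that substantial lipid supply, which seems unlikely. RT-qPCR could support reduced infection, but it cannot tell me where the fat came from.

So I expect the antibody-treated wells to show more droplet area than those given uninfected supernatant, quite possibly matching or exceeding infected supernatant alone, even as viral RNA falls. I would use purified IgG or F(ab′)₂ with a matched non-immune preparation. If whole serum must stay, I would treat both infected and uninfected supernatants with hyperimmune serum and, separately, pre-immune serum at the same concentration. The infection-related difference should then disappear with hyperimmune serum, provided the pre-immune pair shows that it remains detectable above the lipid loading.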